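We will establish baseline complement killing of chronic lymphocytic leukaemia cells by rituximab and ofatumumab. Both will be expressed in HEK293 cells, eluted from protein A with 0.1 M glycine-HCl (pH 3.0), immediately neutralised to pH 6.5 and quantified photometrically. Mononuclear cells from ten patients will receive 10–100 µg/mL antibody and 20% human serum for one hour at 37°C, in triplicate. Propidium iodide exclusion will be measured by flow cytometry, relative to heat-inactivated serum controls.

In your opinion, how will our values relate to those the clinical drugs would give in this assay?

I start from what drives this killing: the antibody binds CD20, its Fc regions cluster, and C1q is recruited. Epitope and IgG1 framework largely determine that, and both are preserved if the sequences match the drugs.

The host cell does change glycosylation. Clinical rituximab comes from CHO cells and ofatumumab from rodent cells too, so HEK293 material will have a somewhat different glycan profile. Fucose matters greatly for NK-cell killing, but hardly at all for complement, and one hour with heat-inactivated serum controls leaves little room for a cellular contribution. Galactose does influence C1q recruitment, but I'd expect ordinary differences between these hosts to shift potency modestly, roughly within twofold. At 10–100 µg/mL, CD20 binding is near or at saturation, so lysis depends mostly on antigen density, CD55, CD59 and the serum. A small shift might show at the lowest dose, but is unlikely to change the pattern.

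Then I wonder about the acid. Exposure to pH 3.0 can aggregate IgG, and aggregates could consume complement or make the photometric concentration overstate active antibody. However, a substantial fraction would have to be damaged to matter at these doses. Brief elution with immediate neutralisation usually leaves IgG1 overwhelmingly monomeric, and the commercial products also go through protein A and low-pH steps. Your preparations lack their final polishing, so a size-exclusion trace is a reasonable quality check, but I wouldn't predict a meaningful loss.

I expect your values to be close to those of the clinical drugs tested on the same cells with the same serum, with any preparation effect much smaller than the differences between patients. Ofatumumab should kill clearly more, while rituximab will give little lysis in many samples because CLL cells carry little CD20. Weak rituximab killing would therefore be expected of the real drug too, and your antibodies should provide a sound baseline.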